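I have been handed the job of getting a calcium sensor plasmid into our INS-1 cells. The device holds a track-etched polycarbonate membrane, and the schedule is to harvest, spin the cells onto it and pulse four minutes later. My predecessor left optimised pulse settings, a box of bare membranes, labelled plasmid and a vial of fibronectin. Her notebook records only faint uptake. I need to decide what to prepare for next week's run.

My first impulse is to use the fibronectin. But its good reputation comes from cells given hours to attach, and mine get four minutes. The evidence at short delays is slim, but it points to little improvement over bare or PVP-coated polycarbonate. Nor can I count on the centrifuge, since putting a cell above a pore does not necessarily seal it there.

What I need is alumina, which should deliver much more, probably because cells grip it sooner. I will request about 12 nm by atomic layer deposition at 90 °C, then run bare, fibronectin and alumina surfaces together. All will get 200g for one minute, the existing pulses and the same delay.

I will read the label straight away and watch spare membranes for clumping, though that is only indirect evidence about sealing. The voltage stays put meanwhile.

Better delivery may cost me cells, so I will reseed known numbers and check counts and expression at 48 hours against untreated and pulse-only controls. If only plasmid-treated counts fall, I will try less DNA.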